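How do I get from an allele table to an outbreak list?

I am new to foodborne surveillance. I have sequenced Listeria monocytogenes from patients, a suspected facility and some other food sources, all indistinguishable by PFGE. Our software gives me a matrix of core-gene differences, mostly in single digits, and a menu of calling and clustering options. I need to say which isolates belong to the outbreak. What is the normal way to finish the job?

Best answer: Define the outbreak as a branch of a rooted tree. Single-digit distances look persuasive, but a widespread lineage can put an unrelated isolate closer to some members than they are to their fellow members.

From the calling menu, choose combined assembly-based and assembly-free calls, or just assembly-based ones, and ignore missing loci pairwise. Very few loci may mark the boundary, and assembly-free core calling alone can miss it.

From the clustering menu, choose neighbor joining, since it accommodates uneven evolution. UPGMA doesn't, and like a seven-allele threshold it can sweep in close outsiders. Minimum spanning trees can be inconclusive.

Supply many facility isolates, known unrelated matches and an outgroup for rooting. Your tentative list is the clade containing the facility isolates and epidemiologically linked patients. Always test it against whole-genome MLST or a bootstrapped whole-genome SNP tree, and finalize it with exposure and traceback records.

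How often these options disagree is poorly known. Watching where your known unrelated isolates land gives you a check on your own data.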